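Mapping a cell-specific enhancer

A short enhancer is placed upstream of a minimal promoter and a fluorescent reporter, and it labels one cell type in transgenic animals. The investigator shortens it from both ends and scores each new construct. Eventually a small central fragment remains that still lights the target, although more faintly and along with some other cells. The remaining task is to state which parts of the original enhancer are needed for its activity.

A working core does not show that its flanks are dispensable. Deletion and substitution create different spacing and junctions, and a core that works alone can be silent between mutated flanks. Be especially cautious when trimming changes the pattern, since the core may be regulated differently in isolation.

Delete the left flank, the right flank and both, then make the matching substitutions at constant length. Score target and other cells separately against the intact enhancer. How often these tests disagree is unknown, so run both and limit each conclusion to the context tested.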